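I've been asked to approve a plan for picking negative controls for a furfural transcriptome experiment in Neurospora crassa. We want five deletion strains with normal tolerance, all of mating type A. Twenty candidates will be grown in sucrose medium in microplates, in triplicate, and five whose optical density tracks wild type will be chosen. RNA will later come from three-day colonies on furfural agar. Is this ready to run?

What gives me pause is that we'd certify the absence of a defect in one setting and depend on that absence in another. A normal result covers only the conditions and stage observed, and once something is labelled normal, people stop checking it.

Our label would come from young liquid cultures and be applied to established colonies. Neurospora deletions can be plainly furfural-sensitive on agar with unremarkable microplate curves. The reason is unknown, and so is the frequency, as the evidence is slim. But one such control would put a sensitive strain into our baseline, and could mask the expression differences we're after.

It isn't ready, then, because optical density alone can't rule out sensitivity. I'll add agar for all twenty, calibrate each format with wild type at 0, 15, 30 and 60 mM, and retain a moderate and a strong dose. Each strain gets three independent spots per dose, beside wild type, with radii followed for several days. I'll list germination at four and six hours, lag and extension rate separately, and accept as controls only strains that stay within wild-type variation in both formats.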